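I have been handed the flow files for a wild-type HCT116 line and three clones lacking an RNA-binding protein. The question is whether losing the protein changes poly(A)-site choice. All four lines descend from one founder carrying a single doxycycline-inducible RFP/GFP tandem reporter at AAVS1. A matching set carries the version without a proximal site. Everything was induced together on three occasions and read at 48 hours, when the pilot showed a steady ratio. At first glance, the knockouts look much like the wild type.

These numbers come from a choice made on each transcript. Cleavage at the proximal site leaves a message encoding only RFP, while cleavage at the distal site leaves one encoding both colours. RFP/GFP therefore rises with proximal usage.

When lines look alike, I need to ask what template was being transcribed. A transiently transfected plasmid can hide a real difference between lines, even if it responds well to site strength and inhibitors. The evidence for that is narrow and the cause is untested, although chromatin, elongation rate or copy number could matter. Had these been transient transfections, I would make piggyBac pools before believing the similarity.

But this reporter sits at AAVS1, so it is already in a chromosome, at the same position in every line. I have nothing to rebuild and can do the ordinary analysis.

1. I will gate live single cells, compensate, and select RFP-positive cells against a nonfluorescent sample. I will check that GFP is above background, since otherwise the ratio cannot show further proximal usage.
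2. I will take the median of the per-cell log2(RFP/GFP) values for each sample.
3. I will subtract the mean control value for the same genotype and day, because losing an RNA-binding protein could change translation of either colour.
4. I will average the three inductions for each line. Cells in one tube are not independent replicates.
5. I will subtract the wild-type score from each knockout score and plot all three differences with their day-to-day scatter. Positive values mean more proximal usage in the knockout.

If the clones shift together, I will report that shift, noting that there is only one wild-type line. If they scatter around zero, I will report no detectable change at this pair of sites, with the uncertainty.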